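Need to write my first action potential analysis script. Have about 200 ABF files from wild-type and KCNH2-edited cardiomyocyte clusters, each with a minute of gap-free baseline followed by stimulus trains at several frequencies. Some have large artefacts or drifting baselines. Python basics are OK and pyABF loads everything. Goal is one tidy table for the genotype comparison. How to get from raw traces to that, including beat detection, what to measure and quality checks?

Build it on ten varied files, checking against manual measurements.

1. List each file's genotype, batch and cluster, then split traces into baseline and trains using stimulus times.
2. Mask stimulus artefacts. Detect beats with scipy.signal.find_peaks on a lightly smoothed copy, starting with 40 mV prominence and 200 ms spacing.
3. Measure maximum diastolic potential, take-off potential (just before the upstroke or stimulus), amplitude, maximum dV/dt, cycle length, APD20, APD50 and APD90. Time APDs from the upstroke, using each beat's own diastolic level without detrending.
4. Flag missed capture, afterdepolarisations, artefacts overlapping upstrokes and drift above about 5 mV. Inspect overlay plots blinded, and count exclusions by genotype and rate, since fast pacing loses long-APD clusters.
5. Save all beats, then average the last ten consecutive stable beats into one row per cluster and condition, including spontaneous baseline.

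Compare genotypes on both 1 Hz and spontaneous APD90 (at overlapping cycle lengths), correcting for two tests, with batch and cluster as random effects. Pacing may hide a KCNH2 effect, probably by pre-empting differences in take-off potential.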